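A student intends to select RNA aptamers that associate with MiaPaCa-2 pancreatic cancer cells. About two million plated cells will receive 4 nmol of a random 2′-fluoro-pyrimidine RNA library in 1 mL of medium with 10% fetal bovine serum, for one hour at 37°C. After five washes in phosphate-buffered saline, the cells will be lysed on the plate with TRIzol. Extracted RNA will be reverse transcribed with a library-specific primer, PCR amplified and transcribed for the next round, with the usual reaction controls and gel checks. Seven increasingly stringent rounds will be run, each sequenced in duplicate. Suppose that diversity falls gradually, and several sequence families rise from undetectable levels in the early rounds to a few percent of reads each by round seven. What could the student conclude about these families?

Repeated amplification can magnify stray nucleic acid, but a contaminant would need both library primer sites and enough copies to compete with the recovered RNA. The input is about 2 × 10¹⁵ molecules, so even one part per million recovered leaves billions of templates. Reagent contamination at a competitive level should show in the reaction controls, and cellular RNA would rarely give the right length and flanks. Absence from early reads is expected, because sequencing samples a tiny fraction of the pool.

Amplification bias or retention on plastic could favour individual families. However, a gradual rise of several families under increasing stringency, with abundant cell surface available, fits ordinary selection well. The firmer limit is that there is no counterselection, so sequences binding common surface components can succeed as readily as those recognising anything distinctive. Whole-cell lysis also pools surface-bound and internalised RNA.

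The student can conclude that these families were enriched by the selection and are credible candidates for association with MiaPaCa-2 cells. Their affinity, internalisation and cancer specificity remain unestablished. The next step is to test individual sequences against a scrambled control on MiaPaCa-2 cells, unrelated cells and serum-treated empty wells.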